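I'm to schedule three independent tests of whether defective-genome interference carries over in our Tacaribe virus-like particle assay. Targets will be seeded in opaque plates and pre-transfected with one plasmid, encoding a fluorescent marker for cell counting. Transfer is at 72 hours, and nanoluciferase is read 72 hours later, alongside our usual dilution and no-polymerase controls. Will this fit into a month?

Uneven seeding would be most people's worry, but the cell counts will reveal that.

I pause instead at the pre-transfection, since priming a readout can let a weakened input yield full output. Badly impaired bacterial kinases can look normal because a little activity fully drives their reporter. In Tacaribe targets, extra nucleoprotein and polymerase largely hide interference, probably by ending competition for them, which is why untransfected cells are preferred.

But that requires a surplus of those two proteins, and my plasmid encodes neither. These targets get no more replication machinery than untransfected ones would.

I'll keep the design, then. Each run takes about a week, so I'll start one on each of three successive Tuesdays and calculate its ratio of signal with and without the defective genome. That leaves a week spare.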